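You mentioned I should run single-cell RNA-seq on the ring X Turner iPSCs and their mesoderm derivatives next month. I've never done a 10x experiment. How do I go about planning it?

Book your genomics core now, and check that the cultures still carry the ring, since ring X lines can drift to 45,X. Get a 30-metaphase karyotype, X centromere FISH and a SNP array on each line near the passage you'll use, ideally an early one. Compare the arrays with the donor's, because rings can lose or gain segments that banding and centromere FISH miss. Check XIST too, because whether the ring is silenced shapes the interpretation. Expression alone won't reliably identify ring-bearing cells.

A sensible design is ring and control lines, at iPSC and mesoderm stages, across three independent differentiations, giving twelve samples. A 45,X clone from the same donor isolates the ring's effect, while 46,XX addresses the broader Turner phenotype. Spend spare money on more clones.

Aim for 5,000 cells per sample and 25,000 to 30,000 read pairs per cell. Choose 3' or 5' chemistry if you want allele information, and ask about multiplexing to cut costs. Flex lets you fix and batch samples, but its probes won't distinguish alleles. Always process ring and control cells together.

Rehearse the differentiation and harvest once. Try Accutase for 5 to 10 minutes, strain at 40 µm and resuspend in cold PBS with 0.04% BSA at about 1,000 cells/µl. You want over 85% viability and loading within 30 minutes.

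Line up someone for Cell Ranger and pseudobulk analysis, and save a DNA pellet from every sample at harvest. Array the ring samples' pellets before assigning gene dosage, so that you don't mistake a lost segment or ring for silencing.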